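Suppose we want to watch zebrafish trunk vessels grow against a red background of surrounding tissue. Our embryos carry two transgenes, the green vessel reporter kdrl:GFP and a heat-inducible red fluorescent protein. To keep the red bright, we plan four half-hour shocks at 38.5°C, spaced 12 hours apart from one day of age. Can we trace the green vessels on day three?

You might recognize this schedule. In zebrafish with body-wide, heat-inducible Etv2, a vascular transcription factor, four such shocks wipe out the muscle-to-vessel response that a single shock produces. They also dim native vessels and cause swelling around the heart. But look at what our heat switches on: just a fluorescent protein. However repeated Etv2 does its damage, these embryos receive no extra Etv2, and heating alone causes neither the dimming nor the swelling. So we give all four shocks and trace the vessels as usual.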